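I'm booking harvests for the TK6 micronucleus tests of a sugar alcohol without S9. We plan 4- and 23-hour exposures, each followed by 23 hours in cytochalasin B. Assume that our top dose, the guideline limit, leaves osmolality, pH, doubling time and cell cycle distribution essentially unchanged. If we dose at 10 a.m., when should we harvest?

High doses raise the question of osmotic artefacts, but your steady osmolality answers it.

Before booking, I'd ask whether a timetable built for normally growing cells fits yours, since stragglers get scored as non-responders. Fly brains, for instance, switch genes on late in potassium chloride and seem unresponsive at the usual harvest. In TK6, oestradiol can require 48 hours of exposure despite a recovery period, probably because it stalls division.

That concern depends on the cells being held up. Yours cycle normally at the top dose, so they will divide during the long treatment as intended. Keep both standard arms, and harvest at 27 and 46 hours: 1 p.m. the next day, and 8 a.m. the day after.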